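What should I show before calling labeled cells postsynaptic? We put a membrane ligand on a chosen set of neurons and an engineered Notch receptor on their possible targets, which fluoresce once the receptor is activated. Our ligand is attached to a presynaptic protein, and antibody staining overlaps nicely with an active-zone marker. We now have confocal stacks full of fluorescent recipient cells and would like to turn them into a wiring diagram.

These images arise when ligand on one membrane engages receptor on another, releasing a transcription factor that turns on the reporter. Nothing in that process requires a synapse. A fusion can concentrate at active zones and still label bystanders, probably through residual ligand elsewhere. In flies, expect this from neurexin, syntaxin, Dpr10 and DIP-gamma fusions.

What you need to show is that known non-partners stay dark. Start with neuronal synaptobrevin and syndecan fusions, paired with a receptor carrying neuroligin's intracellular domain, and test your current ligand alongside them. In the fly antennal lobe, express each in one olfactory receptor neuron class, restrict the receptor to projection neurons across many glomeruli, and use a membrane-bound reporter. Count labeled uniglomerular neurons whose dendrites lie outside the donor glomerulus. Reject any ligand that exceeds driverless controls.

Staining cannot replace this count, since syndecan can appear along axons and still trace selectively. Results vary among labs, so run an equivalent test in your own system. New connections remain candidates until electron microscopy or paired recordings confirm them.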